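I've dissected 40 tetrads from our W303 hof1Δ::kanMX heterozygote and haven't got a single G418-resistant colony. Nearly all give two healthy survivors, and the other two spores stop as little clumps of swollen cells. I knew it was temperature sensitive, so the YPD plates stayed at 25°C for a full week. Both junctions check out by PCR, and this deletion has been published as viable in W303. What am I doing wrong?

Probably just the YPD. Those clumps are almost certainly hof1Δ spores germinating and then failing at cytokinesis. In W303 they die on rich medium even at 25°C, whereas most grow on synthetic medium, for unknown reasons.

Dissect ten tetrads onto nonselective synthetic complete glucose plates at 23 to 25°C and allow up to a week, expecting nearly two small colonies per tetrad. Keep them off YPD afterwards, including for patching and stocks, and freeze several promptly, before suppressors arise. Score kanMX by PCR, as G418 works poorly with ammonium sulfate.

Failing that, try 1 M sorbitol for osmotic support, or transform the diploid with HOF1 on a URA3 CEN plasmid, dissect, and streak deletion segregants on 5-FOA. Growth means the problem was getting started from a spore, while no growth means HOF1 is effectively essential in your stock, so try adding SSD1-V, since W303's ssd1-d aggravates many morphogenesis defects. If HOF1 doesn't rescue the spores, suspect a linked mutation and remake the deletion.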